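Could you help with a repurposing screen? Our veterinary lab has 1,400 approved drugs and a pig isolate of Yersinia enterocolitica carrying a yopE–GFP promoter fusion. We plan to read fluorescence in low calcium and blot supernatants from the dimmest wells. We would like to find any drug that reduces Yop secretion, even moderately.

Selecting by fluorescence and blotting afterwards is the customary route, but it leaves every drug with normal fluorescence untested for secretion. In Y. pseudotuberculosis, a yopH reporter misses inhibition of 30–50%. Whether your fusion shares that weakness needs testing before you commit the library.

Set up low-calcium cultures with DMSO, the strong inhibitor compound 4 (CAS 138323-28-1) at 50 µM, and the modest inhibitor C3 (CAS 443329-02-0). Start C3 at 50 µM and adjust it until secretion falls by 30–50%. This matters most, since without that modest reduction the test cannot clear your reporter. Measure GFP and secreted effector from the same cultures, in three biological replicates, and correct both for density. A mismatch will reveal a blind spot without explaining it.

If both compounds clearly lower both measurements, keep GFP and blot a sample of the non-hits as well. If either lowers secretion alone, measure secreted effector for all 1,400 drugs and choose your hits from those values.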